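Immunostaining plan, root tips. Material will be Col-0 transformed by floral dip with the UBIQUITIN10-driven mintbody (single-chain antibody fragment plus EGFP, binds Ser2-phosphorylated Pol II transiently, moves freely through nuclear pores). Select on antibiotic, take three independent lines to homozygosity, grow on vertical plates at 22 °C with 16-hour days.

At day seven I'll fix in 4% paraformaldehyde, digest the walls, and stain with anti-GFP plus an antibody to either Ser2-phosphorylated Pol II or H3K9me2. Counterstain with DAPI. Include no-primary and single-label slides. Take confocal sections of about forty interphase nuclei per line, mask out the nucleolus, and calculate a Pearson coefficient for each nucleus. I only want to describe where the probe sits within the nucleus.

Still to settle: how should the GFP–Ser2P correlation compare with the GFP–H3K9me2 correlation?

I'll start with what the probe does to the living root. Something that binds elongating Pol II throughout development could hinder transcription and growth. But its binding is transient, each polymerase tail carries dozens of repeats, and lines that reach homozygosity and make normal roots have evidently tolerated it. To change this comparison, it would have to reorganise the nucleus so that active polymerase overlapped heterochromatin. A mild growth effect wouldn't do that, and a look at Col-0 alongside would reveal anything gross.

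Next I wonder about fixation and the washes. Paraformaldehyde traps free probe as well as bound probe, and it acts more slowly than the probe exchanges, while wall digestion and permeabilisation may extract some of what remains loose. I therefore expect a diffuse nucleoplasmic component that blurs the fine pattern. That limits the correlation, but gives the probe no reason to collect in chromocentres. Masking the nucleolus also removes the shared dark hole that would otherwise inflate both coefficients.

The fixed probe might also cover the epitope that the Ser2P antibody needs. For that to erase the correlation, it would have to block most sites locally. With so many repeats, and each confocal voxel containing multiple polymerases, I expect at most some dimming.

So I expect GFP–Ser2P to be clearly positive and higher than GFP–H3K9me2 in all three lines. The probe and Ser2P should share the euchromatic nucleoplasm, whereas H3K9me2 concentrates in the DAPI-bright chromocentres, where both are depleted, giving a coefficient that is low, near zero or negative. I would run the plan as written and describe the probe as occupying Ser2P-rich euchromatin and largely avoiding heterochromatin, bearing in mind that confocal overlap shows shared territory rather than the fraction bound.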